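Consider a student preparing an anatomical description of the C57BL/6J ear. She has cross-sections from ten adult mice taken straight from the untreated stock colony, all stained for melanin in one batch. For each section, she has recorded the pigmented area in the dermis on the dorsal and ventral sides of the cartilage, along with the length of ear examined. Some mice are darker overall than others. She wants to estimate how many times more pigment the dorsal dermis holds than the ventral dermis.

Let D and V be one mouse's dorsal and ventral melanin areas per millimeter, averaged over sections. Each reflects a typical level for that face, d or v, multiplied by a shared factor k for the animal's darkness and staining. Apart from noise, D = kd and V = kv, so D/V = d/v.

Repeated UVB on the dorsal face would introduce two more factors, a dorsal gain g and a ventral factor h that can fall below one. The ratio would become (d/v)(g/h), overstating g by 1/h even after baseline adjustment. Each face and their sum would then need comparison with shams.

These mice were never treated, so g = h = 1, and d/v is exactly the quantity she wants. The ordinary paired ratio is correct.

She should calculate x = ln(D/V) for each mouse, followed by the mean m and standard deviation s. Her estimate is exp(m), and with ten mice its 95% confidence interval is exp(m ± 2.26s/√10).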